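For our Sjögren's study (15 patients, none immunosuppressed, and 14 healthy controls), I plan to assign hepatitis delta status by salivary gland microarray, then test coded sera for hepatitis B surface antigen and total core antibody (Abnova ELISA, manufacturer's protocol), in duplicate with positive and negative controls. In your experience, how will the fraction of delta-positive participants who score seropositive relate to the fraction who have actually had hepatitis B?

I have no personal experience to draw on, but I can follow each marker from infection to the plate. Surface antigen circulates during active infection and disappears with clearance, so alone it would miss most past infections. Core antibody arises in nearly everyone infected, usually persists for decades, and is not induced by vaccination. It is stable in properly stored serum, and a total antibody assay detects both early IgM and later IgG. Together, the two tests cover current and resolved infection.

Where could the signal be lost? Delta virus can suppress hepatitis B replication, and surface antigen can be hidden in immune complexes, but neither removes established core antibody. That antibody can occasionally wane or fail to develop, chiefly with impaired immunity. Your participants are not immunosuppressed, and Sjögren's generally brings abundant antibody production. To change the picture, such misses would have to be common, whereas I would roughly expect a few percent of infected people at most, or less than one person in a group this size.

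Could signal be added instead? Rheumatoid factor and high immunoglobulin levels in Sjögren's can interfere with immunoassays, for example by bridging the antibodies in a surface antigen sandwich. Kit controls would not reveal this. However, commercial assays are generally formulated to limit it, and core antibody tests commonly use a competitive format that is less vulnerable to bridging. I would expect an occasional questionable result at worst, and would confirm any antigen-only or borderline positive.

I therefore expect the fraction positive for either marker to closely match the fraction who have actually had hepatitis B, and probably to be identical in so small a group. If delta-positive participants are negative for both, they most likely never had hepatitis B, and I would then verify their microarray assignment independently rather than assume that the serology had failed.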